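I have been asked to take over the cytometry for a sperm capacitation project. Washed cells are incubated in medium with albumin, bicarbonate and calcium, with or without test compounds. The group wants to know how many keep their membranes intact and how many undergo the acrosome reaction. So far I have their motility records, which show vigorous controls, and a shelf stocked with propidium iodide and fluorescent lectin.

My first concern is which cells will reach the analysis gate. In this medium, swimmers agglutinate while dead sperm tend to stay single. If I stain live and exclude clumps, I could understate membrane integrity by 20–30 points and inflate total acrosome reaction. Filtering would lose the same cells. Breaking up clumps injures live membranes, so I need to lock in viability first.

I will incubate at room temperature, away from light.

1. I measure total motility on its own aliquot.
2. I dilute sperm about twentyfold to one million/mL in 1 mL of Dulbecco's PBS with calcium and magnesium.
3. I add 1 µL of fixable red amine-reactive dye and wait 30 minutes.
4. I fix with 145 µL of 16% paraformaldehyde, refrigerating for six hours at most.
5. I spin, resuspend in 1 mL of wash buffer (PBS without calcium or magnesium, plus 2 mg/mL BSA), and spin again.
6. I resuspend in 200 µL of 1% Triton X-100 for 10 minutes. The high concentration helps separate the heads.
7. I add 800 µL of wash buffer, spin, and take up the pellet in 133 µL of Accumax.
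8. I stain for 10 minutes with 10 µL of FITC-PSA, titrated to about 37.5 µg/mL final.
9. I add 200 µL of Accumax and acquire.

Red-dim cells were membrane-intact. Since everything is permeabilized, PSA-dim cells are the reacted ones. I will report intact, total reacted and live reacted percentages beside motility.

My check is percent intact minus percent motile, which should be near zero or above. A deficit well beyond four points sends me to the microscope to find clumps. The evidence is limited to a few stallions and incubations up to two hours, so I must validate anything else against motility.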